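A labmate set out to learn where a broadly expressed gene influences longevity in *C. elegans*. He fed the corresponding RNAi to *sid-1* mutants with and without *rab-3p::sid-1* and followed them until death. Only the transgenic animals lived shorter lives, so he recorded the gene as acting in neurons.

His comparison shows that the effect requires the transgene, but leaves the tissue open. The *rab-3* promoter can become active in the intestine from about adult day 5, so gut knockdown may cover most of the assay. Few lines have been examined, and he should test his own by measuring silencing of an intestinal fluorescent reporter in aged adults, alongside unrescued and RNAi-competent controls. He should also measure lifespan after knocking down the gene directly in the intestine. Until those results exclude the gut, his entry should read "neurons, intestine or both."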